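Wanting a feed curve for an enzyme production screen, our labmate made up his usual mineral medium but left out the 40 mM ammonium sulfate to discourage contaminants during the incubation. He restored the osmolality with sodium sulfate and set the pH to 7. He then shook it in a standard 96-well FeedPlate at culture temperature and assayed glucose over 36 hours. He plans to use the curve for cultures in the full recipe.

The omitted ingredient is one that strongly affects this plate. His full recipe contains 80 mM ammonium, well past the roughly 20 mM at which measurable glucose delivery settles at about half its ammonium-free value. Sodium sulfate restores the osmolality without reproducing that effect, so his curve will exaggerate the feed about twofold. The loss may come from glucose reacting with ammonia within the matrix, though the chemistry is not settled.

He should sterile-filter the full recipe and repeat the incubation aseptically in fresh wells. At each time point through the planned run, he should assay three separate wells and correct their volumes for evaporation by weighing. He can then fit glucose mass = rate × time + intercept, retaining the intercept for the initial burst and dropping saturated readings above about 13 mg. Plotting both curves together will show how much the omission mattered.

Simply halving the old curve would give only a rough guess. It would also be a poor habit, since one high-release formulation is almost unaffected by ammonium. Each plate type should be measured in the medium the cells will actually receive.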